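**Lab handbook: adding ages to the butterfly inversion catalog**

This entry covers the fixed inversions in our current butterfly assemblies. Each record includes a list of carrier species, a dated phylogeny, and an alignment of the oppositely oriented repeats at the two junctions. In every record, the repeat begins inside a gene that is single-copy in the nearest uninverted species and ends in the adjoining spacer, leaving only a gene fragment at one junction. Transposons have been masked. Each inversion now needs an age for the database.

1. Read the repeat's structure first, because it determines what the clock measures. Whole genes at both junctions can be an older tandem pair that the inversion pulled apart, in which case their divergence overstates its age. Our records show a partial gene plus spacer, copied from a single-copy region. That is the signature of staggered breaks, so date these inversions directly from their repeats.
2. Calculate K, the divergence per site corrected for multiple substitutions, from the noncoding columns. Selection on coding sites would distort a neutral clock.
3. Compute T = K/(2r), with r set to a per-lineage neutral rate appropriate for these butterflies. The factor of two is needed because both copies accumulate changes.
4. Attach an interval reflecting uncertainty in K and r, since short repeats contain few differences.
5. Confirm that the interval overlaps the branch between the carriers' common ancestor and their split from the nearest noncarriers. This routine check can flag gene conversion, which makes copies look young, or ancestral polymorphism, which lets an inversion predate that branch.
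6. Enter T as the age of both the inversion and its repeat, because one repair event created them.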